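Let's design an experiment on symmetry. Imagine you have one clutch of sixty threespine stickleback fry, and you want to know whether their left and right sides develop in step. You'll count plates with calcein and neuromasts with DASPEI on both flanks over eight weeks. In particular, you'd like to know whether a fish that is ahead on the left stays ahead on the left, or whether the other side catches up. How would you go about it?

Your first instinct is probably to put every fish through both dyes every week. For calcein, that's fine. But keep giving a growing stickleback DASPEI and its neuromast labelling becomes unreliable. Miss one neuromast on the right, and you've recorded an asymmetry that isn't there. Now, we have only anecdotes to go on, we don't know the cause, and what happens in one lab doesn't always happen in another.

The usual starting design uses two groups. You house the first group individually and follow its plates with calcein alone, at 0.2% in zebrafish embryo medium for 10 minutes each week. The second group spans a range of sizes. Those fish get the same calcein bath and then, one to two days later, 0.025% DASPEI in embryo medium for 15 minutes. You score both flanks and never stain them again. Then you confirm that you can still pick out the older plates in the first group, and both structures, segment by segment, at every size in the second.

That design does the job, though I can't tell you it beats the alternatives. And notice its price. It needs more fish, and it can't say whether one animal's neuromast asymmetry persists. You have few fish and you want individual histories, so you should test the dye before committing them.

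Take a pilot group and give it DASPEI weekly for all eight weeks. Each time, bring in siblings at the same stage that have never had it. Handle, anaesthetise and image them alike, and compare counts and brightness. Since the fry will outgrow the stages you need, plan on another clutch for the main experiment.

If both groups fade, stop and examine stage, handling and the dye. If both label well and match throughout, follow your individuals. If only the restained fish fade, give each fish DASPEI once, report neuromast asymmetry by size, and ask your persistence question of the plates alone.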